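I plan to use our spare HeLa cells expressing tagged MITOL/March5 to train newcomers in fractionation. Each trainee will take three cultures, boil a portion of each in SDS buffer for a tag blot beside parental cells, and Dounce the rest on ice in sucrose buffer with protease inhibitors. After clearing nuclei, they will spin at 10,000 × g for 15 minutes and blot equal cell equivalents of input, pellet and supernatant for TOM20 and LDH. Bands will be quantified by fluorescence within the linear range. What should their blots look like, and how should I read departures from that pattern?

A spin at 10,000 × g for 15 minutes should bring down most mitochondria, so I expect TOM20 mainly in the pellet and LDH mainly in the supernatant. With equal cell equivalents and linear detection, the two fractions should add up to roughly the post-nuclear input for each marker. The tag blot should show a band near 31 kDa plus the tag, absent from parental cells.

Could the MITOL line distort this? Extra ligase may alter mitochondrial shape or the turnover of outer membrane proteins, but fragmented and elongated mitochondria should both sediment, and each fraction is compared with its own input. Boiling can aggregate a multipass membrane protein like MITOL, so a weak tag band or signal near the well need not mean lost expression. That risk does not touch the fractionation readout, which rests on two endogenous markers.

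Substantial LDH in the pellet would suggest carried-over supernatant or intact cells that escaped the clearing spin. TOM20 in the supernatant would most likely mean a disturbed pellet or homogenization harsh enough to shed outer membrane fragments. If both markers are weak but correctly separated, I would suspect too little Douncing, with unbroken cells discarded alongside the nuclei, whereas low TOM20 alone suggests mitochondria lost at that step. Fractions that fall well short of their input point to handling, loading or transfer losses. A departure repeated in all three cultures probably reflects technique, while one shared by every trainee implicates the reagents, equipment or cells.

I am fairly confident that these spare cells will give the ordinary pattern, so I will run the exercise as planned. I will count reciprocal TOM20 and LDH distributions with good recovery as successful preparation of a crude mitochondrial fraction.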